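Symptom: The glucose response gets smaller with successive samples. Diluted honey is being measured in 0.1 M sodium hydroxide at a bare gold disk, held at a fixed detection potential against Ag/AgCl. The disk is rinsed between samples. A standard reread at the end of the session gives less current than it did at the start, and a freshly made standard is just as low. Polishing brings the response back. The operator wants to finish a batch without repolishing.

The working surface is bare gold, so gold itself oxidizes the glucose. That determines how to clean it.

Oxidative cleaning is a concern on Pt/Ni electrodes in neutral solution, where platinum creates local alkalinity and NiOOH reacts with the sugar. Those call for a hold near −0.2 V for about a minute, apparently because oxidized nickel retains gluconate. This cell has no nickel, and the established anodic treatment for gold is appropriate.

After each reading, step briefly to a potential at which gold oxide forms, which removes adsorbed products. Then step negative enough to reduce the oxide and expose fresh metal before returning to the detection potential. Take the potentials and times from the instrument maker's carbohydrate waveform for gold in alkali, making sure they are quoted for your reference electrode. Rinsing alone fails because the residues are strongly adsorbed.

Polish once, run the waveform until the background settles, and recalibrate. Proceed with the honey when repeated standards agree and a blank returns to baseline. If drift persists, check the reference and replace the electrolyte.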